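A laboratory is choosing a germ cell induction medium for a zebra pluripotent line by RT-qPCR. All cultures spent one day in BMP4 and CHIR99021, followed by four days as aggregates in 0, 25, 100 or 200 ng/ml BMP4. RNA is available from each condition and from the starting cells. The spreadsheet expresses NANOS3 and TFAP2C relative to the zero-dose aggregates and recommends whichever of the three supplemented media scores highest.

Begin with what produces the signal. Let f(d) be the germ cell-like fraction at aggregate dose d. If those cells express a marker at level g and the others at a lower level b, normalized expression is approximately

E(d) = b + (g − b)f(d).

The spreadsheet computes E(d)/E(0). This measures induction over background only if f(0) is near zero.

However, every culture received BMP4 with a WNT agonist before aggregation. That exposure may satisfy the BMP requirement, making f(0) large, and additional BMP4 can lower f in some lines. All three ratios then fall below one, and the spreadsheet recommends the least inhibitory supplement while excluding the best medium.

It follows that the calibrator should be the starting cells. Calculate ΔCt = Ct(marker) − Ct(reference gene), then 2^−[ΔCt(d) − ΔCt(start)], and rank all four doses with equal replication. Do not fit a curve that must rise first.

Bulk RNA cannot separate f from g, so estimate f by staining and multiply by live cells per aggregate for yield. Suppression has slender support and may not apply to zebra, so check the direction in independent inductions.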